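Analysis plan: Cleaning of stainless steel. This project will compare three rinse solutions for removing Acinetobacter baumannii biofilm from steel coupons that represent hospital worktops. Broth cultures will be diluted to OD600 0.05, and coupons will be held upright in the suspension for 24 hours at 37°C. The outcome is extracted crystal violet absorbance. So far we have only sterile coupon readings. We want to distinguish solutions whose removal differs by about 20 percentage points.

Starter agitation will be settled before any solution is tested. Specifying OD alone is insufficient, because this organism forms much more biofilm on glass after static growth than after shaking, even from equally dense inocula. That advantage is not established on steel, so we will check it first.

At least three independent colonies will each seed one static and one shaken starter in low-salt LB, with matching vessels and volumes. After 24 hours at 37°C, each will be mixed, diluted directly to 0.05, and applied to steel coupons and reference glass coverslips.

For each material, gain will equal (static signal − blank) / (shaken signal − blank). We will adopt static starters if they strengthen the signal on steel and replicate scatter is well below a fifth of the untreated mean. If neither condition gives adequate precision, cleaning tests will wait.

All solutions and controls will then share one starter condition. Removal will equal 100 × (1 − treated / untreated), using blank-corrected values within each culture. Conclusions will concern stained biomass and will not extend to killing.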